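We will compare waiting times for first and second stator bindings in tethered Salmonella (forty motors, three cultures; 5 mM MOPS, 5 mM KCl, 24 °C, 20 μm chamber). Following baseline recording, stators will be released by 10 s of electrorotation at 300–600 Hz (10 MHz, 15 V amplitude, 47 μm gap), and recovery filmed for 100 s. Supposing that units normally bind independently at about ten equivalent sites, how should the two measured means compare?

Let's give each empty site a binding rate k. An empty motor offers ten sites, so we wait 1/(10k) on average for the first unit, then a further 1/(9k) for the second.

Could the field cook the cells and delay that first arrival? Our buffer conducts at roughly 0.08 S/m. Estimating the temperature rise as conductivity times mean-square voltage, divided by eight times water's thermal conductivity, we get roughly 2 °C, or several degrees with opposed electrodes doubling the voltage. Starting from 24 °C, we stay well below the mid-forties, where damage becomes plausible. Heat also leaves this tiny region mostly within milliseconds, and recovery to baseline speed will confirm that the motors are intact.

We should also ask whether release is complete, since a leftover unit would make us miscount. At tethered-cell loads, one unit drives visible rotation, so we can include only motors that actually stop.

Under independent binding, we therefore expect nearly equal means, with the second, timed from the first binding, about 11% longer. Forty motors give roughly 16% uncertainty on each mean, so we probably won't resolve that difference. A severalfold longer first wait would argue against our assumption, for example because rotation promotes recruitment, and heating would be a poor explanation for it.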